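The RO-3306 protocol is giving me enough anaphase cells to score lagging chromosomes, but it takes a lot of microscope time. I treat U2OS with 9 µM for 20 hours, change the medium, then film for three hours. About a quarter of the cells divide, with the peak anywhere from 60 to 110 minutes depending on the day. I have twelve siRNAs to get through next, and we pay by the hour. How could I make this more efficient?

Fix the washout first. That late, wandering peak suggests residual RO-3306 or cooling.

1. Wash three times with 37°C, CO2-equilibrated medium, keeping the plate warm. If release stays slow, try 6 µM for 16 to 18 hours.
2. Switch to fixed cells. Run one pilot, fixing every 15 minutes from 30 to 120, to find the anaphase peak.
3. Run all twelve siRNAs plus controls in glass-bottom plates, fixing at the peak and 15 minutes either side, since knockdowns can shift timing. Add formaldehyde directly to 4% so you don't rinse away mitotic cells.
4. Stain DNA and centromeres, and score about 100 anaphases per condition, blinded.

Save filming for the hits, and confirm them without RO-3306, which can itself increase lagging.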